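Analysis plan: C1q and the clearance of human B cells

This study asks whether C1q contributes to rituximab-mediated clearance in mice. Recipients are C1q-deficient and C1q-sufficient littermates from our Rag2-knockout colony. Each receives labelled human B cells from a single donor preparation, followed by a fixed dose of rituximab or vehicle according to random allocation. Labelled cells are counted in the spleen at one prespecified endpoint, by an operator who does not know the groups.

The primary analysis will compare the two genotypes directly. For each treated animal, we will calculate depletion as 1 − (labelled cells recovered / mean recovery in vehicle animals of the same genotype). The effect estimate will be mean depletion in C1q-sufficient mice minus that in deficient mice. We will obtain a 95% confidence interval by resampling animals within all four groups, so that uncertainty in the vehicle means is included.

We considered whether additional groups given a common IgG preparation were needed. They matter when a treatment works through complexes with the recipient's antibodies, because strain differences in IgG amount or subclass can then imitate the loss of an effector. Rag2-deficient mice make no antibodies, and rituximab binds its target directly and carries its own Fc region. The antibody responsible for clearance is thus identical in both genotypes, and we will neither supplement IgG nor adjust for it.

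Lower depletion in deficient mice, with an interval excluding zero, will be interpreted as evidence that C1q contributes to clearance in this model at this dose and endpoint.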